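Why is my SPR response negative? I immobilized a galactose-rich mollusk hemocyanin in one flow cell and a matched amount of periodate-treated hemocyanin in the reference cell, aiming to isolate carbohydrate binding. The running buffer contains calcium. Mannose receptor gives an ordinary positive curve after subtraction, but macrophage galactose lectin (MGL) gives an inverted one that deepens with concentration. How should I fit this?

Look at the unsubtracted traces before fitting anything. Your reference probably binds more MGL than your sample does.

Periodate cleaves vicinal diols, which ruins terminal mannose and explains your positive mannose receptor curve. It leaves 3-substituted galactose and GalNAc alone. On this kind of hemocyanin, weak MGL binding can strengthen after oxidation, plausibly because those inner residues become available. Subtracting the stronger response then inverts the curve.

Rebuild the experiment with a blank or nonglycosylated reference. Treat native, mock-treated, oxidized and PNGase F-digested hemocyanin as separate ligands, and measure their loading, since oxidized protein may couple poorly through amines. Expect oxidation to move the two receptors in opposite directions, and digestion to leave MGL roughly where it started. Neither treatment eliminates all glycans.

The exposure mechanism has not been established, and conditions may alter the outcome, so compare several periodate doses. Reduce leftover aldehydes before immobilizing, then inject MGL with GalNAc and separately with EDTA. Suppression by both, together with no gain on an oxidized nonbinding glycoprotein, supports real lectin recognition.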